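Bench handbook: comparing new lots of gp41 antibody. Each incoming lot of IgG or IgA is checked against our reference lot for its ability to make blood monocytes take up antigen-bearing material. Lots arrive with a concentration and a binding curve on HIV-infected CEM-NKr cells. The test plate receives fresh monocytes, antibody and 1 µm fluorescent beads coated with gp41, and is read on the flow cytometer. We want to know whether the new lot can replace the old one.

Run the standard bead assay and take its scores at face value. Target choice becomes a concern when monocytes must swallow whole cells from a large line such as CEM-NKr. Active antibodies can then give only background, probably because the target is too big, and smaller primary CD4+ T cells are the better default. Here the line supplies only the binding curve. The monocytes meet 1 µm beads, which they enclose easily.

1. Prepare matching dilution series of the new and reference lots. A single saturating dose could conceal a loss of potency.
2. Include an irrelevant antibody of each isotype and wells without antibody, because monocytes take up some beads unaided.
3. Incubate equal amounts of beads with each dilution for two hours at 37°C, then wash. This removes free antibody that could compete for Fc receptors.
4. Add the same number of monocytes to every well, using one donor for both lots, since donors vary. For IgA, confirm that the cells express its receptor, CD89.
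5. Incubate at 37°C for the time established with the reference lot. Hold duplicate wells at 4°C to estimate beads that stick without entering.
6. Wash, fix and acquire single monocytes. Place the bead gate using cells that received no beads, so that autofluorescence is excluded.
7. Multiply the percentage of bead-positive monocytes by their mean fluorescence, then subtract the corresponding irrelevant-antibody score. This reflects both how many cells responded and how much they took up.
8. Accept the lot if its curve matches the reference within normal replicate variation.

The result applies to beads and does not establish uptake of infected cells. Laboratories have had mixed results with cell-line targets, so anyone extending this work to whole cells should check the line beside primary T cells. Lot release needs no such addition.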